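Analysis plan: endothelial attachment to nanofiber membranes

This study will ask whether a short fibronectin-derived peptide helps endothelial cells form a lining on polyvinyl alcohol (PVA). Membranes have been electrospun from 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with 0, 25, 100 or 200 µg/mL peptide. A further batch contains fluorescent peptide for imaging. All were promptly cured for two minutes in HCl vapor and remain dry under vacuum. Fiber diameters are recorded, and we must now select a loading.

Make 1 M NaOH the first liquid that the culture membranes touch. Acid curing does not secure blended peptide, so an ordinary first wash would let it escape from intact fibers. Every loading could then resemble plain PVA, and we would wrongly call the peptide inactive.

Preparation will follow this order.

1. Immerse the dry membranes, including peptide-free controls, in 1 M NaOH for 12 hours at room temperature, using precautions for corrosives.
2. Wash in culture medium until its pH remains that of fresh medium.
3. Mount in eight-well plates and expose to ultraviolet light for 12 hours.
4. Condition in medium for 6 hours at 37 °C.
5. Seed 50,000 cells in 500 µL per well.

The primary outcome will be attached cells divided by the sum of attached and floating cells, measured three hours after seeding, following 10 minutes of shaking at 50 rpm. Each loading will be compared with the alkali-treated blank, because base alone can affect adhesion. We will select the lowest loading that approaches maximal attachment. Unshaken attachment and proliferation discriminate too poorly to guide this choice.

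To confirm specificity, soluble peptide at 100 µg/mL should lower attachment, while scrambled peptide should not. Imaging over two days should show layers instead of clumps.

To verify retention, fluorescent pieces will soak in water or NaOH for 24 hours, with both liquid and membrane measured. Treated pieces will then spend another day in water, where little should emerge. Readings will use pH-matched standards and a dye-only alkali control.

We will also test membrane extracts for cytotoxicity, placing any aldehyde quench after the NaOH.

Support for this treatment is limited to one formulation and one base concentration. We will not claim optimal conditions, covalent attachment or retention over weeks.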